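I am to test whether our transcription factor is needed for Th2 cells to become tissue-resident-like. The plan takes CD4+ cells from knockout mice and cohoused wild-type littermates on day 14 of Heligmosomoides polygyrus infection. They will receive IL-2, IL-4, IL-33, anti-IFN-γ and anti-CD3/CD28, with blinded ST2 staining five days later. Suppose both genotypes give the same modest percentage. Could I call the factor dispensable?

A reviewer would first ask about background and microbiota, but littermates sharing cages answer that reasonably well.

What bothers me is that both arms send experienced cells through a procedure designed for naive ones. A step that is essential at one stage can interfere at another. If it holds back the response in the controls, there is little left for a mutation to remove, and agreement between the arms means very little.

The step in question is anti-CD3/CD28. In Th2 cells primed by this infection, it cuts ST2+ frequency and number despite added IL-33. That is an empirical fact with no known mechanism, so I cannot even assume that it affects both genotypes equally. Two matching low values could hide a real requirement, and I would abandon the factor wrongly.

So I could not draw that conclusion, and I will change the culture. These cells need only IL-2 and IL-33. I will seed total CD4+ cells at 0.5 million/mL in uncoated wells with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, omitting IL-4 and anti-IFN-γ. Anti-CD3/CD28 becomes a separate control, beside IL-2 alone. On day five, I want ST2 on about half of the wild-type IL-4-expressing cells. Only then will I compare the genotypes, using absolute GATA3+ST2+FOXP3− counts as well as percentages.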